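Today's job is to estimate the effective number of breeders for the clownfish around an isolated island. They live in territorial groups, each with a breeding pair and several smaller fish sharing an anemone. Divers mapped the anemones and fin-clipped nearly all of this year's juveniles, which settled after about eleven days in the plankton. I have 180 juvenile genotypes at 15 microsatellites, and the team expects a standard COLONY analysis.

These groups remind me of wolf packs, where young sampled at home need thinning, and thinning beyond one territory can depress the estimate. But my juveniles arrived from the plankton, so they had already dispersed. Sampling an anemone does not mean sampling a family, and any siblings reflect real reproductive success. I therefore have no exclusion distance to choose. I will keep all 180, run the full-likelihood analysis with the appropriate mating system, and report this cohort's effective number of breeders with its confidence interval.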